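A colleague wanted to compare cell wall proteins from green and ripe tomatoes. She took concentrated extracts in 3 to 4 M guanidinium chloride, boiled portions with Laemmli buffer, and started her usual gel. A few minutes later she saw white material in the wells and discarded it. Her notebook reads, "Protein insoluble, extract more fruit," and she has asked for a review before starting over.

Writing off these extracts would mistake precipitated detergent for lost protein. Guanidinium brings dodecyl sulfate out of solution, but stainable, resolved lanes remain possible without cleanup. She should reload with every extract adjusted to 3 M before adding sample buffer. At 80 V, she should await both the white material and the dye's entry into the stacking gel, since earlier washing risks removing sample. She should then turn off the current, wash out the wells, change the running buffer, and carry on. The approach is lightly tested, so known proteins run with and without guanidinium are a sensible control.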